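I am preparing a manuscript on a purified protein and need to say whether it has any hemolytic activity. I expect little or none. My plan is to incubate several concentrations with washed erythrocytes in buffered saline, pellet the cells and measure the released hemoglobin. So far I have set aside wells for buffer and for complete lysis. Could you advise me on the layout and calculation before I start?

Define 0% hemolysis with bovine serum albumin (BSA) dissolved in your protein's buffer. Without any protein, washed erythrocytes may lyse enough to matter against the usual limits of 2–5%. Your sample may suppress that background, so subtracting buffer could erase a weak effect, and a tie with buffer would not demonstrate absence of activity.

Give each concentration its own equimolar BSA partner, adding a match by mass if the molecular weights are very different. Run these beside your planned controls, sampling at the start and end. Then use the absorbances to obtain percent hemolysis: 100 × (A_protein − A_BSA) / (A_complete − A_BSA).

Show the buffer reading on its own in the manuscript. Evidence on the usual size of this effect is thin, and your buffer-to-BSA difference will tell readers whether it mattered. Should BSA itself climb substantially during incubation, try fresher cells or a shorter run. Before claiming slight activity, establish that it grows with dose and holds against a second inert protein, because proteins need not protect equally well.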